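A negative control on an immunoblot should show what absence of the protein looks like. Yet a splice-site mutant that is blank in one cell type can give a band in another, possibly because some normal splicing survives. Something that is only impaired may pass for zero in one context and fail in the next.

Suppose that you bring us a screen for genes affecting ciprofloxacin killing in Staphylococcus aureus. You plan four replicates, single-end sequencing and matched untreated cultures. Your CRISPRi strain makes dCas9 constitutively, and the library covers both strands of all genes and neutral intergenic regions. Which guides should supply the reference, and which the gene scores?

The tempting reference is again something impaired, whose remaining activity would raise the baseline. Template-strand guides resemble the splice mutant, with the target gene providing the context. They are nearly neutral at most genes, but their mild knockdown shifts dosage-sensitive ribosomal genes toward antibiotic tolerance. Using them as controls would skew your null and conceal those hits.

We therefore build the null from neutral intergenic guides. Although you would simply replace a leaky blot control, please keep these guides, since strong ribosomal guides drop out before treatment. We score coding-strand guides wherever two or more have adequate untreated counts. For essential genes without them, we report template-strand scores separately, as partial loss-of-function results grouped by function. Confirm any enrichment by counting colonies, because slow growth alone can mimic protection.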